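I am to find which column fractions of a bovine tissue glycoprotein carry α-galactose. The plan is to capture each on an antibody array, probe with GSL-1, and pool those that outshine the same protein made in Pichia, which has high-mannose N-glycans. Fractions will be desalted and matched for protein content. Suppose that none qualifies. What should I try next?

Before concentrating anything, I should ask why I trust the reference. It counts as blank because of a part it lacks, yet nothing in the plan measures its blankness. A reference with a signal of its own shrinks every difference and can reverse it. Microscopists meet this with tension sensors: a version missing one anchor should feel no pull, but can read as more stretched than the intact sensor, possibly because its shape changes.

My anchorless sensor would be the yeast protein, and I might throw away the very fractions I want. GSL-1, like ECL and EEL, can bind a yeast glycoform with no detectable galactose, and at higher input it can favour that form over a galactosylated one. Mannose cross-reactivity is a plausible, unproven explanation. Findings vary between labs, so I'll run my yeast stock as a dilution series against buffer-only spots.

Next I'll split the fractions, giving half α-galactosidase plus α-N-acetylgalactosaminidase and half a mock digest, then verify removal and recheck capture. My threshold will be three standard deviations above the mean of replicate digested wells. Fractions worth pooling should clear it and fade on digestion.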